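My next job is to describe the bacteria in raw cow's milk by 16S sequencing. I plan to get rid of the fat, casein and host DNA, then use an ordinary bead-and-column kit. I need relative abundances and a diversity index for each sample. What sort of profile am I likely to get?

With beads only, I should anticipate lower Shannon diversity and proportionally fewer staphylococci and streptococci than with digestion, heat and briefer beating together. PowerFood amplicon yield wouldn't warn me, as it barely changes.

So I need the entire routine: thirty minutes of mutanolysin with lysozyme, thirty of proteinase K, heating, beating, column. Other labs' results are mixed, which means splitting my samples and omitting enzymes from half.

Should I simply beat harder? That isn't necessarily more accurate. I'll order a whole-cell mock that also covers Gram-negatives and Corynebacterium, test mild and harsh settings, and take whichever lands nearest its stated composition.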